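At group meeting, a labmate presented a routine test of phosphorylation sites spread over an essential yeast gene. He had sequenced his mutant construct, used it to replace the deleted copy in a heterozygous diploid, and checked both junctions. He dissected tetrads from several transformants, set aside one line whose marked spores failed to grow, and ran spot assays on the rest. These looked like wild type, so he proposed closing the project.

The project should stay open, and the line he set aside may be the most informative one. An incoming allele can lose substitutions when the other chromosome offers wild-type sequence for recombination or repair. His checks covered the input DNA and the insertion site, leaving the final coding sequence unread. If the complete allele is lethal, choosing lines with living spores enriches for incomplete or otherwise rescued mutants.

He should sequence the whole gene from the haploids he spotted, checking each substitution and watching for mixed peaks that suggest an extra wild-type copy. He should also sequence the integrated allele in the diploid whose marked spores died. It could be the complete mutant, although spore death alone does not establish that.

His growth results apply only to the changes he confirms. If certain sites repeatedly come back as wild type, he should express the full allele from its native promoter on a centromeric plasmid and recover spores with both plasmid and deletion. After resequencing, he can compare them with a matched wild-type plasmid strain. They may still grow normally, since reversion is no proof of importance.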